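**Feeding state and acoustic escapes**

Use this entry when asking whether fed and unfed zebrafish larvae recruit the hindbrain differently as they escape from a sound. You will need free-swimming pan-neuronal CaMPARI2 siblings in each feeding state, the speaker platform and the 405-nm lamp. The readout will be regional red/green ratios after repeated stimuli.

1. Default to a 250-ms pulse starting 750 ms after each sound. Escapes can end within 200 ms, but starting at 250 ms gives weaker, more variable hindbrain labeling, which could obscure a feeding effect.
2. Check both onsets in separate groups of fed larvae in one session, because labs' results differ. Normalize to a shared control illuminated just before each sound, so the groups are comparable.
3. Apply the onset with stronger, steadier enrichment in preselected regions to both feeding states.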